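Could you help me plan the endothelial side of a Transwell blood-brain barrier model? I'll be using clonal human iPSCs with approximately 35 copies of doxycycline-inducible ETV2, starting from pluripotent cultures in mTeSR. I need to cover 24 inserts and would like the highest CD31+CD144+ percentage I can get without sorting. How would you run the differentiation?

Induce in DMEM/F12 containing nothing extra except 1 µg/mL doxycycline, after a small trial. Staying in mTeSR is convenient, but expect something like a fifth of the cells to be non-endothelial, and those can interrupt your monolayer. Resist supplementing with insulin, which reduces purity.

Plate 100,000–300,000 cells/cm² on Matrigel, begin the next day at near confluence and induce for three days. You will lose cells. Make them up by replating on collagen IV in hECSR, meaning human endothelial serum-free medium plus 2% B-27 and 20 ng/mL FGF2. Budget for about three doublings before growth slows.

Is this certain to work? No. Purity above 95% is a reasonable target for a clone like yours, but different labs get different results. In your trial, run mTeSR beside DMEM/F12 with and without insulin, all at equal density. On day 3, find both the double-positive percentage and the number obtained per stem cell.

Go with plain DMEM/F12 if it is purer and can supply 24 inserts after expansion. If it fails either test, stay with mTeSR.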